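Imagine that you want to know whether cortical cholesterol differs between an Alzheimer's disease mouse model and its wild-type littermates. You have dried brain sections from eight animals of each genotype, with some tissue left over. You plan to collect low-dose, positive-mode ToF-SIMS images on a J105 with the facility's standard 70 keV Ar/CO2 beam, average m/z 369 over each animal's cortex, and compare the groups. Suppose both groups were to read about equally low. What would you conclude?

If you answered that genotype makes no difference, you may have compared two measurements that barely detected cholesterol. Cortex is grey matter, and in dried mouse brain this beam is weak there. In the cerebellum, it leaves grey matter almost black. Yes, it is gentle, but 40 keV C60 breaks up more cholesterol and still delivers more m/z 369.

Now, before you all switch to C60, remember that it can nearly miss grey matter as well. Results differ from one laboratory to another, and whether beam energy or something else is responsible is unsettled.

So you begin with water clusters, which show grey-matter cholesterol clearly. Write down the conditions: 70 keV, about 20,000 molecules in each CO2-doped cluster, and about 1e12 ions/cm². Take your leftover tissue and put water and Ar/CO2 on neighbouring, unexposed stretches of cortex, at the same dose and in positive mode. Does water's advantage stand well clear of the variation between stretches? Then the standard beam is overlooking cholesterol. Image both genotypes with water, and do your statistics on those data.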